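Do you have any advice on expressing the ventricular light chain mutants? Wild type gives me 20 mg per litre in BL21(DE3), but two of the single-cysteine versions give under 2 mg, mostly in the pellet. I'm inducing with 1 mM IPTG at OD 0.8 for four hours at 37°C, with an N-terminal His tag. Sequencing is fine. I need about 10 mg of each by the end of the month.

The mutants are most likely misfolding during fast expression at 37°C, so I would induce cooler and keep the pellets for refolding.

1. Grow to OD 0.6, cool to 18°C and induce overnight with 0.1 to 0.2 mM IPTG. Try 50 mL first, comparing soluble and pellet fractions on a gel beside wild type.
2. Include 0.5 to 1 mM TCEP during lysis and purification to prevent disulfide-linked dimers.
3. If they remain insoluble, refold them, which usually works well for myosin light chains. Dissolve washed pellets in buffered 8 M urea with TCEP, purify on nickel resin, and dialyse out the urea at 4°C and 0.2 to 0.5 mg/mL.
4. If total expression is low, use fresh transformants and Terrific Broth. Even 2 mg per litre gets you there with 6 to 8 litres each.

Given your deadline, try refolding an existing pellet while the cold cultures grow. If both routes fail, use a SUMO fusion or move the cysteine to another surface position. Before labelling, compare each mutant with wild type by circular dichroism or heavy chain binding, since poor solubility can signal a destabilised fold.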